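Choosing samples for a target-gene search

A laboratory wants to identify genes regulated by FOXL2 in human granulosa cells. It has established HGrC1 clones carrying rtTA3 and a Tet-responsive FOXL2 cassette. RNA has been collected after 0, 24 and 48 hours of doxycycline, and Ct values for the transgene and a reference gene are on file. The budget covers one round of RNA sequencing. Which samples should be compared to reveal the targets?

The host is HGrC1, which still expresses the Tet-Off activator tTA from its immortalization. Because tTA binds the same operators as rtTA3, it drives the cassette before any drug is added. Comparing 48 hours with time zero would probably compare two FOXL2-rich samples and miss real targets.

Before sequencing, calculate ΔCt as transgene Ct minus reference Ct, then induction as 2^(untreated ΔCt − treated ΔCt). Abundant baseline transcript with a ratio near one indicates that the promoter was already on. Little gain is expected because doxycycline merely exchanges one activator for another, although this is an inference that the Ct values must confirm.

If they do, sequence several untreated FOXL2 clones against identically selected clones expressing only a fluorescent protein. That contrast captures the effects of sustained expression. To find early targets, use transient transfection or a cumate switch.

Interpret any doxycycline comparison cautiously. The drug may also shut down tTA-driven immortalizing genes, making growth changes look like FOXL2 effects. Check this by measuring proliferation in treated and untreated parental cells.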